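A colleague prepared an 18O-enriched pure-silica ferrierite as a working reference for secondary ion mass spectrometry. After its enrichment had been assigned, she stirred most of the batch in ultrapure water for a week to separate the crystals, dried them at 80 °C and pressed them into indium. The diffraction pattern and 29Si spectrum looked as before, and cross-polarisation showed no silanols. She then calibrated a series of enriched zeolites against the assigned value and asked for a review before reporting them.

An oxygen isotope value describes a pure-silica zeolite only until it next meets liquid water. Small amounts of water enter without filling the hydrophobic pores, probably gathering at defects, and framework bonds break and re-form within hours at room temperature. Oxygen is replaced while the structure survives, even without detectable silanols. Her checks therefore cannot validate the assigned value, and the reference needs recalibrating.

First, estimate the change. The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the solid's initial and final 18O fractions and xw belongs to the excess water. A week of stirring exchanges roughly a tenth of the oxygen in ferrierite, and a third to a half in MFI or CHA. These are rough guides, with loss inferred from uptake. They should not be scaled linearly with time, because exchange can level off.

Second, predict the consequence. The reference retains about 1 − f of its label, so enrichments calibrated against it will be too high by about 1/(1 − f), here roughly 10%.

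Third, fix the handling. She should store the untouched remainder dry and develop separation procedures on unlabelled crystals. If water proves necessary, she should test a small labelled portion with the same duration, agitation and drying. Shaking may reduce both exchange and damage, although that guidance comes from CHA.

Fourth, measure the actual value. She should dry the washed crystals thoroughly, so that retained water does not contribute, and analyse them alongside a known standard that has stayed dry. She can then reassign the reference and recalculate every unknown. With a 17O label, the equivalent check would be mass-normalised, short-flip-angle MAS NMR against a standard, allowing several percentage points of uncertainty, plus triple-quantum MAS to confirm framework sites.

Finally, she should report diffraction and 29Si NMR separately, as checks on damage only.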